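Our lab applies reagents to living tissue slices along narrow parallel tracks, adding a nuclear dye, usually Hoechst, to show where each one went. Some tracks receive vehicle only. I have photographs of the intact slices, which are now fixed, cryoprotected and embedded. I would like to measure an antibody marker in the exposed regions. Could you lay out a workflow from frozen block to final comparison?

The essential step is to image the dye while the sections are still dry. Hoechst can remain in place through washing, fixation and sectioning, yet reach all nuclei on rehydration, probably because leftover dye enters cells that are now permeable. If you stain first, tracks may look too broad or vanish. Leaving out DAPI or taking a quick picture in buffer will not protect you.

1. Cut serial sections perpendicular to the tracks.
2. Let frozen slides warm in a closed box with desiccant to guard against condensation. Air-dry them in the dark.
3. Scan each whole section with no buffer, mountant or coverslip, recording dye and tissue outline. Before continuing, confirm that the tracks and labeled delivery surface are visible, and that the bands match your device spacing and slice photographs.
4. Immunostain that section, or its neighbor if necessary. You may now counterstain nuclei.
5. Register the stained image to the dry scan using edges and holes. Never align on the antibody response. The alignment error must be much smaller than your measurement strips are wide.
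6. Mark track centers on the dry scan and transfer them. In strips of equal width and depth, divide stained area by tissue area, then compare reagent with vehicle.

If a slide has already been wetted, get its map from an adjacent dry section.

Tissue between tracks may also have been exposed. Set your spacing by running the highest dose in an isolated track and measuring how far the response reaches. To measure penetration of the dye itself, freeze separate tissue promptly without fixing it.

The spreading is a qualitative observation from tumor slices, with its speed and mechanism untested, so image a spare section before and after wetting. Covalently anchored labels should not need the dry scan.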